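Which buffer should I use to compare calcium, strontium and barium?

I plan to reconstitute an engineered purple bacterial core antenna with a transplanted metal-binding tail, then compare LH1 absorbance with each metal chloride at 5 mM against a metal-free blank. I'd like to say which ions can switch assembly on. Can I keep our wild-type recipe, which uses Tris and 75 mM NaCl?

Best answer: Leave out the NaCl, or your blank may read zero even if the antenna can assemble unaided.

The Rhodobacter sphaeroides chimera bearing Thermochromatium tepidum C-termini forms a little LH1 without calcium at around 0.02 M ionic strength, and calcium roughly triples formation. By 0.06 M the calcium-free band can vanish, probably through ionic strength itself. A helpful ion then looks like an on switch. A recipe's success with wild type does not establish that it suits an engineered pair.

Use I = ½Σcz², summing molarity times charge squared for all ions, including buffer and chelator. Plain 50 mM Tris at pH 8.5 gives about 0.014 M, and each of your chlorides adds 0.015 M. Avoid phosphate, since it precipitates calcium.

Split one mixture of matched α, β and pigment five ways: no addition, 15 mM NaCl, and each of the three metals. Chill to 4 °C and scan. Rank the metals against the NaCl portion, and if either blank contains LH1, describe their gains as enhancement.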